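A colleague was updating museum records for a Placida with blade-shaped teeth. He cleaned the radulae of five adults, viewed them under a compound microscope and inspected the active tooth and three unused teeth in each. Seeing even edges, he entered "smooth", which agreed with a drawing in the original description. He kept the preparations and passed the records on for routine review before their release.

The records so far show only that no denticles were seen on a few teeth by light microscopy. The largest gap is coverage. In the related Elysia, one radula can hold both states, with denticles on an old descending tooth and none on the active tooth. Four teeth make up only about a quarter of a sixteen-tooth radula. Fine denticles can also escape the light microscope, so both shortcuts favour "smooth". The work should be repeated as follows.

1. Mount each radula on its side for scanning electron microscopy, exposing the cutting edges of both limbs. Take an overview and number the teeth each way from the active one.
2. Photograph the whole edge of every fully formed, accessible tooth, through to the end of the descending limb. Keep going even if the first several agree.
3. Assign each tooth to denticulate, smooth or unscorable, noting position and damage. Tilt before accepting smoothness. Concealed, dirty and broken edges are unscorable.
4. Give the denticulate count out of the scorable count for each limb of each animal. One clearly denticulate tooth shows that the animal makes denticles.
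5. Where both states appear, write "smooth or finely denticulate within one radula" and illustrate each with its position. Retain "smooth" only if neither limb shows denticles, stating coverage and resolution.
6. Compare the adults before suggesting a cause. Wear is supported if unused teeth are consistently denticulate and used ones smooth, but it cannot account for smooth, fully formed unused teeth. Report a scattered pattern without assigning a cause.

Evidence for mixed radulae is slight, and this survey will check whether these Placida have them. The old drawing remains unconfirmed if it rests on light microscopy or one tooth. Should the edges vary within animals, identification must also draw on tooth tip shape, pericardium, dorsal sinuses, reproductive anatomy and DNA.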